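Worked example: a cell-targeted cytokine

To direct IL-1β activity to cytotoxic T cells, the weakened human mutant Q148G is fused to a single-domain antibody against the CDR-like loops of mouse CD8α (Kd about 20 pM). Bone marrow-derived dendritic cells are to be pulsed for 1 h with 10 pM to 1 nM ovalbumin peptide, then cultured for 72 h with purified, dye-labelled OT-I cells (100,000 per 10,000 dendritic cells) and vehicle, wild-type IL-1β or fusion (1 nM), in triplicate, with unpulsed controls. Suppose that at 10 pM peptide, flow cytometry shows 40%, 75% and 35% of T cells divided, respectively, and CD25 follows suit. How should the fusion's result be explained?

Let's start with what this targeting strategy assumes. A weakened cytokine regains activity by being concentrated on a cell, ideally through a surface marker that serves as a passive anchor. Is CD8 passive here? It binds MHC class I and brings Lck to the T cell receptor, and its CDR-like loops form the MHC-binding surface. Our antibody sits on those loops.

How much would that matter? At 1 nM, we are fifty times above the Kd, giving roughly 98% occupancy. OT-I cells can tolerate losing CD8 help when antigen is abundant, but depend heavily on it after a 10 pM pulse. Since IL-1β amplifies antigen-driven activation, blocking recognition could readily erase a 35-point gain. Reduced CD25 relative to wild type fits this too.

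We might instead suspect that Q148G simply isn't rescued by targeting, or that wild-type IL-1β acts partly through dendritic cells, which the fusion largely misses. Either could contribute, but neither would remove the expected blockade. With inactive cargo and strong blockade, we would expect division well below vehicle, whereas 35% is close to 40%.

Our likeliest explanation is therefore that CD8 blockade offsets the IL-1 stimulus, so we cannot call the fusion inactive. We should test the antibody alone or with inactive cargo, and antibody plus wild-type IL-1β. We expect the antibody to suppress division, the fusion to exceed that matched baseline, and suppression to ease at higher peptide doses. Antigen-independent NF-κB signalling would check cytokine delivery directly, and a nonblocking CD8 binder would be the design fix.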